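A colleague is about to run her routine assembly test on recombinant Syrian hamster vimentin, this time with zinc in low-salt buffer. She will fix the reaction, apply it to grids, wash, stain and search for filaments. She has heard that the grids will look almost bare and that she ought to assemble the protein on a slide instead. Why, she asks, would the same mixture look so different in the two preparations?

The difference is real. Zinc leaves scarce, heterogeneous vimentin on grids, yet drives reversible association in solution and yields long, thick fibres on a slide. Its cause is unsettled. The fibres may stick poorly to the grid or come away during blotting and washing. Alternatively, zinc may produce irregular aggregates that the glass, mixing or coverslip shear pulls into fibres.

Under either explanation, her routine would understate how much the protein associates. She should combine 5 µL of 10 µM vimentin with 5 µL of 5 mM ZnCl2 on glass and add a coverslip. After 15 minutes at room temperature, she should image it by differential interference contrast, without rinsing.

She should also hold a separate sample in 500 µM ZnCl2 for an hour, spin it at 100,000 g for 30 minutes at 4 °C, and compare pellet with supernatant. Filaments and aggregates both sediment, so this detects association however the fibres arise. My recommendation is that she replace the zinc grids with these two assays.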